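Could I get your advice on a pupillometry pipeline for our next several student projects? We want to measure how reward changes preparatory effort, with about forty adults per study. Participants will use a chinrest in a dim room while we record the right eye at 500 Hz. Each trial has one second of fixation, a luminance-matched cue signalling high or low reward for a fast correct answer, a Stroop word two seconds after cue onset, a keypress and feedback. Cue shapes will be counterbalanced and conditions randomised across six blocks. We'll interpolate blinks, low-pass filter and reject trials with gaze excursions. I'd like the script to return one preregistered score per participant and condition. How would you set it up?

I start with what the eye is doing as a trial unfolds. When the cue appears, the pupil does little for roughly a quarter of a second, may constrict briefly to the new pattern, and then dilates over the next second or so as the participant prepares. Averaging that dilation would work if the reward difference appeared early and persisted, so I ask whether anything in the task makes it do so. Nothing obviously does. The word's timing is predictable, and effort pays only when it arrives. If people prepare in the last few hundred milliseconds, much of the resulting size change will come after the word, mixed with conflict and the keypress. Your matched cues and randomisation make a spurious effect unlikely, but a real one could be missed in project after project.

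That is as far as deduction goes. What has been observed experimentally is that preparation appears as a late ramp, whose steepness can distinguish reward levels when mean size does not. A slope also needs no distant baseline, and the pupil's delay means that samples just after word onset still reflect preparation.

I would have the script return the least-squares slope of each participant's cleaned condition average from −700 to +200 milliseconds around the word, ending there because the word may trigger a light reflex. The window rests on limited evidence, so verify in a short pilot, with conditions combined, that it spans an approximately straight rise. Then preregister the high minus low slope difference and keep it fixed across the projects.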